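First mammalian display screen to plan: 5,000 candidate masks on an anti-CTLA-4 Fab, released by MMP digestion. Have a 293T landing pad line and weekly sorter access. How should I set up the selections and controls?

I'd alternate sorts for low CTLA-4 binding before digestion and restored binding afterward. The second selection is essential because misfolded Fabs also look well masked.

Check your host first: 293T expresses MMP-2, -11, -15, -16 and -17, which can precut a broadly cleavable linker and make good masks look leaky. The extent varies between labs and linkers, so measure it before building the library.

Fuse masks to the light chain N terminus through one fixed cleavable linker, anchor the heavy chain, and encode both in one cassette. Detect display through a constant domain or a tag that survives cleavage.

Pilot these controls first, then spike in identifiable versions:

- Unmasked Fab sets maximum binding and reveals protease damage.
- A nonbinding Fab sets background.
- An irrelevant peptide mask measures the effect of tethering alone.
- A known mask, if available, with cleavable and length-matched noncleavable linkers shows the window and any spontaneous cleavage. Otherwise, tag any mask and look for tag loss.

For the screen itself:

- Recover at least 1 million independent integrants (200 per mask), or 20 million transfected cells at 5% integration. Select for 7 to 10 days, bank cells, and sequence the input.
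- Stain on ice with monomeric biotinylated CTLA-4 near the unmasked Fab's EC90, wash, then add fluorescent streptavidin. Fc dimers add avidity that can overwhelm useful masks.
- First, sort about 10 million live cells, keeping the lowest 5 to 10% for binding relative to display.
- The next week, digest and collect cells that bind like unmasked Fab. Start with 50 nM activated MMP for an hour at 37 °C in serum-free buffer containing calcium. Harvest without trypsin and wash out EDTA beforehand.
- Finally, sort digested and mock-treated cells into four bins each, in duplicate, and sequence the masks at about 200 reads per variant per bin.

If most masks work, raise antigen tenfold to separate the best. If the pilot shows substantial cleavage without added MMP, change linkers or knock out those five MMPs in your landing pad line, allowing several weeks and rechecking leak and display. Marimastat during culture, washed out before digestion, is quicker, but expect some residual leak. With ample sorter time, you can bin the starting library directly and get scores for every mask.

Retest 20 to 30 diverse hits as soluble IgG, since surface rankings may not carry over.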